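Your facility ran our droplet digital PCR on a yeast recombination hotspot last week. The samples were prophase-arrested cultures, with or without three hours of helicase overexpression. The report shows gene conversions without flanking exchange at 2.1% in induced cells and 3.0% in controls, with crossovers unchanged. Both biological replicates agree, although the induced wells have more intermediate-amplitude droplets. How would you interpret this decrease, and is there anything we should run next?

I wouldn't call it a real decrease yet, because excluded intermediate droplets could account for the gap. First, have us reanalyze the wells with and without them. If the gap closes, there are two main explanations:

- Poorer DNA could be weakening amplification. Repurify, dilute fivefold and rerun. Intermediate droplets at a reference locus would also point this way.
- The helicase could be producing unrepaired heteroduplex, which puts both alleles in one droplet. Look for a distinct, hotspot-specific cluster, and compare it with an annealed heteroduplex control. Denaturing before droplet generation should resolve it, while roughly doubling copy counts.

If the gap persists, the helicase may be preventing new conversions. Run a preinduction sample to see whether controls rose while induced cultures stalled, and confirm with a third replicate and a Southern. If your arrest is ndt80Δ, breaks keep forming, so shutting them off before induction would help test whether the helicase is diverting young intermediates.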